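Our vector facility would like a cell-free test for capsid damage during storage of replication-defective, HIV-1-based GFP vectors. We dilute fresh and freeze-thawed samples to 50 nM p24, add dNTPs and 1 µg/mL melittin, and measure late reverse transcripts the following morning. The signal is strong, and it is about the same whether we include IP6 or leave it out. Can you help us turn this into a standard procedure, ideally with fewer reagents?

Titrate melittin with and without IP6 before dropping any reagent. Using fresh vector at 50 nM p24, set up 1, 2.5, 5, 10 and 20 µg/mL, each with zero or 40 µM IP6. Add a melittin-free control, plus a dNTP-free control to reveal carried-over plasmid. Measure early and late products after 16 hours at 37°C.

For each dose, divide the late signal with IP6 by its unsupplemented partner. Adopt a dose where the quotient is high and has levelled off while the IP6 reaction remains productive. Around 10 µg/mL is a reasonable first guess.

Your present result does not show that these capsids can do without IP6. DNA synthesis can require less melittin than IP6 dependence does, and below about 2.5 µg/mL, lingering membrane may hold cores together. A storage test run there might therefore say little about the capsid itself. If extra melittin selectively lowers the unsupplemented signal, insufficient disruption is the likely cause.

That boundary rests on limited evidence and may move with lipid contamination or melittin lot. Recheck it when either changes, and keep both IP6 conditions in your procedure.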